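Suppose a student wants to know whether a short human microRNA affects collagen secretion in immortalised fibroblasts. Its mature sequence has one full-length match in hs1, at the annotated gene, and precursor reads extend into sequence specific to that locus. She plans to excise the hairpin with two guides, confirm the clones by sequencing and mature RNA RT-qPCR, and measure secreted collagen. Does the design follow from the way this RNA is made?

A mature microRNA is cut from a precursor, which is transcribed from DNA containing the same sequence. Processing discards the flanks, so identical products from different loci are indistinguishable. Therefore:

Total mature RNA = annotated gene's contribution + contributions from other matching loci.

Deletion removes the first term. The second needs attention when additional matches exist, as with miR-1275 and miR-4466, which match transcribed ribosomal repeats mostly left out of hg38. Whether those repeats contribute mature RNA is unsettled, and because labs obtain different results, such cases need checking in the cells being used.

Here the reference is hs1, a complete assembly that includes the repeats, and it contains just one full-length match. The second term has no candidate locus behind it. The precursor reads also show that the annotated gene is transcribed. The expression reduces to:

Total mature RNA = annotated gene's contribution.

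Removing every copy of that gene is thus the right design. She should excise the hairpin, complete her planned confirmation, and measure collagen.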